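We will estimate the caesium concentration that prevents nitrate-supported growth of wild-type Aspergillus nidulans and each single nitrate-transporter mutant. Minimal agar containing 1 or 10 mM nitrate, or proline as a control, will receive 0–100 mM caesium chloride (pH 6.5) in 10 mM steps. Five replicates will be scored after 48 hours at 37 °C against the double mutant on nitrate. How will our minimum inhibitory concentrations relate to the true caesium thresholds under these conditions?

One thing to consider is that caesium chloride also adds up to 100 mM chloride and roughly 200 mOsm of solute. To shift your endpoints, these would have to inhibit growth appreciably themselves, but A. nidulans grows at several times that concentration of sodium or potassium chloride. Chloride is therefore an unlikely explanation. General caesium toxicity is more plausible, and your proline plates will show whether inhibition is specific to growth on nitrate.

Agar also supports sparse growth on trace nitrogen, which could make an inhibited strain look positive. Scoring against the double mutant on nitrate gives you the appropriate baseline for that.

What remains is the spacing of the series. Each minimum inhibitory concentration should equal or slightly exceed the true threshold for your medium and 48-hour endpoint, by less than one 10 mM step. For example, a reading of 40 mM places the threshold above 30 and at or below 40 mM. Inhibition at the first step means only 10 mM or less, and growth at 100 mM means the threshold lies beyond your range. Strains differing by less than 10 mM may give the same value, so use finer steps within that interval if you need to separate them.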